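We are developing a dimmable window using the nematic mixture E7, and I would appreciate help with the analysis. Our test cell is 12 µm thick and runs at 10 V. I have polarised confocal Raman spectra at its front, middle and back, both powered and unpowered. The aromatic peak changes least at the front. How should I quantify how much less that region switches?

First establish that it does switch less. Powering the window changes E7's refractive index, distorting the focal volume unequally at your three positions. Peak ratios alone include that distortion.

Find an E7 band that holds steady as you rotate the polarisation on a uniform, untwisted sample. Try the region around 625 cm⁻¹, which works for 5CB, but test it in your mixture. Divide the aromatic peak by this band in every spectrum, then divide the unpowered result by the powered one. Report weaker switching only if the front still differs beyond the propagated uncertainty.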